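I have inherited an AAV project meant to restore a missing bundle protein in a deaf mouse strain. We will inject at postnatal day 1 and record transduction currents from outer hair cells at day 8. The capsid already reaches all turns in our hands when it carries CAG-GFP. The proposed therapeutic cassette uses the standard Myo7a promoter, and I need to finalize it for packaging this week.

Our GFP images tell me that the capsid gets in, but the new cassette must also be transcribed. The standard Myo7a promoter follows only the canonical isoform, which is abundant in inner hair cells, modest in apical outer hair cells and nearly absent from basal ones. Antibodies hide this by detecting several isoforms together. Viral versions of the promoter give inconsistent outer hair cell expression, so I should replace it before we package anything.

First, I will write down the target, which is outer hair cells in all three turns, with protein present before day 8.

Second, I will look up alternative transcription starts for each candidate gene, establish which transcript each fragment belongs to, and judge it by its own reporter data. Basal MYO7A probably comes from a start about 10 kb downstream, but that is an inference and gives me no validated promoter.

Third, I will choose the replacement. Pou4f3 or Myo15 regulatory elements are candidates for direct expression, provided they fit beside our coding sequence. Another option is CAG, a loxP-flanked stop, the coding sequence and polyA, injected into mutants carrying Atoh1-Cre. That costs vector space and breeding time, so I will begin with reporter versions of the direct candidates. I have no firm basis for ranking them until I see those.

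Fourth, I will check timing. Myo15-Cre starts around day 4, so I cannot assume that a Myo15 fragment will act early enough. Prestin drivers also start after birth and could be marginal.

Finally, I will examine injected ears at day 8. With imaging settings held constant, I will score inner and outer hair cells separately at the apex, middle and base. I will record the fraction positive and divide transgene intensity by MYO6 staining, which is stable along the cochlea. However bright the inner row looks, a cassette passes only if the outer rows express through to the base.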